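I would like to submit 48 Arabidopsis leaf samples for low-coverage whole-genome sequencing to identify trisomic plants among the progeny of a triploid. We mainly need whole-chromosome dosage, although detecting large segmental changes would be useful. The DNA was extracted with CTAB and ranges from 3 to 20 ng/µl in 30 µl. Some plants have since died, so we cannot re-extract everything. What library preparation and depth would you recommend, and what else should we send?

I would use a low-input tagmentation library, such as Illumina DNA Prep, with unique dual indexes. Use the same input, about 10 ng, and the same PCR cycle number for every sample to keep coverage bias comparable. Even your weakest sample holds about 90 ng, provided it was measured by Qubit or PicoGreen, as NanoDrop often overestimates CTAB DNA.

Request 1 to 2 million 150 bp read pairs per plant, roughly 2 to 4x. That is ample for trisomy, which gives 1.5 times the normal coverage, and should reveal changes of about 1 Mb using 100 kb bins with pericentromeric repeats masked.

CTAB carryover can inhibit the enzymes, so pilot a few replaceable samples and bead-clean if necessary. For degraded DNA, a ligation-based kit is a better choice. Keep back half of each irreplaceable extract.

Include two or three known diploids extracted the same way for normalisation, plus the parents if they are different accessions. Send a sample sheet giving concentrations, quantification method, buffer, pedigree and which samples cannot be replaced.

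Read depth measures only relative dosage, so euploid diploids, triploids and tetraploids look alike. Progeny of a triploid can include all three as well as complex aneuploids, so run flow cytometry on the survivors.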